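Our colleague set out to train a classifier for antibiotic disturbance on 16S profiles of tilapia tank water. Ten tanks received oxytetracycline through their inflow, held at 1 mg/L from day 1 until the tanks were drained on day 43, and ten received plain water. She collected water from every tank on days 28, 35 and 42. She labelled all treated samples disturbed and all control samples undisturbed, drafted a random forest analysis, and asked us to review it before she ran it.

Keep the labels as they are and go ahead with the analysis.

Labelling by treatment causes trouble when water is collected after dosing stops. The shift in water can then fade within a week, plausibly because exchange removes both drug and suspended bacteria, even though fish skin stays altered. It also causes trouble early in a low-dose exposure, when a shift may take two weeks to become clear. Either way, samples that resemble controls end up among the positives.

Here, a substantial dose was maintained through the last collection, and the first collection came four weeks in. No sample belongs to a washout or an early exposure period, so there is no reason to relabel or discard any date. The ordinary workflow applies.

1. Remove contaminants and failed libraries, then bring all samples to equal read depth so that sequencing effort cannot separate the classes.
2. Set aside three treated and three control tanks for testing. Keep each tank's three samples together, because repeated samples share that tank's own community.
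3. Confirm the treatment effect in the training tanks as usual, with Bray–Curtis dissimilarities and PERMANOVA. Compare groups within dates, since controls drift too, and treat the tank as the unit of replication.
4. Fit the random forest on all three dates with her existing labels. Do feature selection and tuning inside cross-validation grouped by tank.
5. Score the reserved tanks once, and report sensitivity and specificity. State that these rest on six independent tanks and are therefore imprecise.

Her report should describe the model as detecting established, ongoing exposure at this dose. Its performance at trace concentrations or after dosing ends would need samples from those conditions.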